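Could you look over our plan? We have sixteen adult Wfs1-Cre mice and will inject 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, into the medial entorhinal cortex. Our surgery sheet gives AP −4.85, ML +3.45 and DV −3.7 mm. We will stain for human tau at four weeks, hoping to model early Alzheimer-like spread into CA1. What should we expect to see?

At those coordinates, expect dentate gyrus tau with weaker CA1 labeling. For your goal, keep AP and ML and change DV to −3.3 mm. That should put tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate. Wfs1 neurons are known for projecting to CA1, but the driver gives that selectivity only with dorsal placement.

The evidence on depth is limited, so pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons end in stratum lacunosum or the dentate molecular layer.

In the tau cohort, map each injection's center and ventral extent blind to hippocampal staining, and keep dorsal and ventral placements separate. In sagittal sections from about 0.9 to 3.2 mm lateral, count somata at least twice as bright as negative neurons in the same image. Divide by subfield area, then subtract dentate density from CA1 density. Dorsal placements should give positive values.

To check transfer, confirm that tau is largely entorhinal at one week, and probe for transgene RNA in CA1, which also expresses Wfs1.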